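Anything that a dilute solution touches may keep some of it, since many feeble contacts add up to a firm hold. Two things I've been reading suggest this.

An acidic peptide can linger in a chromatography system and come out with the next injection. Protamine lessens this, possibly by pairing with its charges. Pure standards can therefore lose more than samples containing protamine, making the samples read too high.

Salmon mucus collected on wipes loses the immune protein C5, whereas gauze loses IgM antibody, probably because each fabric binds different proteins. Sticking faithfully to one fabric doesn't restore what is missing. In neither case does identical handling guarantee a true reading.

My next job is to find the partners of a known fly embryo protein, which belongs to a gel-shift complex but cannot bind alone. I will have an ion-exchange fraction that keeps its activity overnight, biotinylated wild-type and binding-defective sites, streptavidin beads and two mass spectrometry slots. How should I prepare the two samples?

My beads and their DNA will keep proteins uninvited, as the fabric seems to. But I'll be analysing what is retained, so the error becomes a surplus of false partners. My reference is vulnerable too, like those peptide standards. Some real complex can settle on mutant beads, and subtracting that list would cost me the subunits I want.

I'll cross the beads, so that both samples are precleared and the control has little complex left to catch. After adding titrated poly(dI-dC), I'll give equal halves a cold hour on mutant or wild-type beads with matched DNA loading. Each supernatant then goes onto fresh beads of the other kind. The method rests on one factor, so I'll check by gel shift that only the wild-type beads deplete mine. I'll wash the second beads identically, elute in steps up to 1 M KCl, and submit the active fraction with its counterpart, ranking partners by spectra and distinct peptides.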